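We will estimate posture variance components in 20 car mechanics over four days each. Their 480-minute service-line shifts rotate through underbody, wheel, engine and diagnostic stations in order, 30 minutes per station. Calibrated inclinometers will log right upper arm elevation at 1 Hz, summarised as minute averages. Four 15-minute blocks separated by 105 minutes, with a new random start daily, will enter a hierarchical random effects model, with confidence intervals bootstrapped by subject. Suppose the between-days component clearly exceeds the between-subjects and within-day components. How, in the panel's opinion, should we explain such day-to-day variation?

Let's draw the two clocks together. Four stations at 30 minutes each make a work cycle of 120 minutes. A 15-minute block followed by a 105-minute gap also repeats every 120 minutes. Wherever our first block lands, the other three land at the same point in the rotation, sampling the same station or the same mixture of two neighbours.

Now we ask what differs between one sampled day and another. On Monday we might capture underbody work four times, with the arm raised, and on Tuesday diagnostics four times, with it lowered. Both full shifts contain two hours at every station, yet our samples look very different. The random start makes the overall mean unbiased across many days, but that cancellation doesn't extend to variance components. It changes the station between days while holding it fixed within each day.

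Is that large enough to matter? If station means were roughly 60, 35, 40 and 20 degrees, their variance would be about 200 square degrees, somewhat less once we allow for blocks straddling stations. A real daily standard deviation of, say, 3 degrees would contribute only 9. Irregular timing would weaken the effect, but a fixed service-line rotation preserves it. Calibration cannot help, and bootstrapping subjects simply resamples the same bias.

We should therefore explain the large between-days component mainly as aliasing between sampling and rotation. Differences between stations have been assigned to days, inflating that component and deflating the within-day one, so we have no good evidence that workloads or technique vary much daily. If the inclinometers log whole shifts, we should fit the model to the full records. Otherwise, we should draw block times independently at random, or cover all four stations daily and model station explicitly. We would expect between-days variance to shrink sharply and within-day variation, including station differences, to grow.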